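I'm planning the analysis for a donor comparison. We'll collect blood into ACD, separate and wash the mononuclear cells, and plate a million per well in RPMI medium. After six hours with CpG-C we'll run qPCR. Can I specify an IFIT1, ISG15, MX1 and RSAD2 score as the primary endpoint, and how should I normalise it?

An endpoint chosen from a ligand's reputation is vulnerable when that reputation was earned in another sample type, because the surroundings can change the response. In six-hour ACD whole blood, CpG-C can give mainly IL-1/NF-κB genes without interferon, while small molecules such as R848 still induce it. The cause is unproven and reports are mixed, so anyone stimulating whole blood should check.

Your cells, however, are separated and washed before they meet the agonist. They are PBMCs, the very preparation in which CpG-C is known to induce interferon.

Keep your endpoint. Normalise to stable reference genes, and express each transcript relative to the same donor's unstimulated well. Average the four log fold changes into one score, and treat donors as your independent replicates.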